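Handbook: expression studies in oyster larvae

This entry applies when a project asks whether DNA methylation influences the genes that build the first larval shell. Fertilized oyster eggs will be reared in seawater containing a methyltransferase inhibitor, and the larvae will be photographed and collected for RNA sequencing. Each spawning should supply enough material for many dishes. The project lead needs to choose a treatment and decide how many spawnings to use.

1. Pilot several compounds, each at several doses, over the stages you will study. A mammalian recipe may not transfer: in early embryos of the worm *Owenia* and the anemone *Nematostella*, cytidine analogs cause damage while leaving most methylation in place. Oysters need their own test.

2. Put GSK-3484862 and zebularine on the panel. The first lowers *Nematostella* methylation about sixfold at 5 µM without visible defects. The second is the best of three analogs in *Owenia*, although weak even there. Both are only candidates for oysters.

3. Rear siblings in matching solvent, so that solvent effects and poor eggs are not credited to the drug.

4. Record cleavage, gastrulation, survival and organ formation, counting disorganized embryos separately from patterned larvae. These scores measure harm. A misshapen shell cannot show that methylation fell.

5. Measure global methylation in replicate batches, because the whole choice rests on this number. Use shallow enzymatic methyl sequencing with unmethylated and methylated spike-ins, which reveal conversion errors.

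6. Report absolute loss (control minus treated) and relative loss (that difference divided by control). The same absolute drop means different things at different baselines.

7. Base the number of spawnings on the measured loss and its variability, and assay methylation again in the main experiment. A slight, scattered loss may yield no significant differentially methylated regions.

8. Before linking a shell gene's response to demethylation, confirm that it was methylated in controls and seek independent evidence, such as genetic disruption. Drugs can alter expression by other routes.

9. Approve a treatment by setting loss against harm. If methylation is unchanged, alter the compound, dose or timing, whatever the larvae look like. If it falls in damaged larvae, count toxicity as a confound and seek a second method. If it falls and development is normal, go ahead.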